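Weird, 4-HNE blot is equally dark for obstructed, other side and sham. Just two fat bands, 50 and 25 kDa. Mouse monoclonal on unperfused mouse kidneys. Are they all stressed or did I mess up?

Those are almost certainly the heavy and light chains of endogenous mouse IgG, which your anti-mouse secondary detects in unperfused kidney. The blot can't tell you about stress yet.

- To confirm, run the same lysates with secondary alone on a fresh membrane. You should get the same two bands.
- To rescue these samples, use a rabbit anti-4-HNE with a cross-adsorbed secondary. A directly conjugated primary or a native IgG specific secondary such as TrueBlot also works.
- For future harvests, perfuse with cold PBS and add BHT to the lysis buffer to limit oxidation. Obstructed kidneys can retain IgG despite perfusion, so change the detection anyway.

Real signal usually appears as many bands, so quantify the whole lane against total protein, with HNE treated lysate as a positive control.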